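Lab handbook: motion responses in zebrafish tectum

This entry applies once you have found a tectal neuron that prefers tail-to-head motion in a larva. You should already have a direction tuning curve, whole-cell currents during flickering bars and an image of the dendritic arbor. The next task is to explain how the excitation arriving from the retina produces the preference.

1. **Image single inputs first, using small glutamate sensor regions.** Whole-cell maps reveal timing gradients but blend away differences in size, orientation and surround, which can yield almost as much selectivity.
2. **Present independent black or white bars across the preferred axis, then at other angles.** Extra angles expose elongation. Set width and rate from pilots, and record until split halves agree.
3. **Measure space as well as time.** From onset averages in 20 ms bins, extract central kinetics, half-maximum width and flank responses, because equally fast inputs may differ in shape.
4. **Regress each property on position along that axis, grouping by cell and larva.** Terminals from one animal are not independent.
5. **Add flashes and moving bars.** Enlarging fields prolong motion responses without changing flash kinetics. Motion also identifies already tuned terminals, which are common in tectum.
6. **Predict held-out motion from summed inputs, then equalize each property in turn.** The selectivity lost estimates its contribution.

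Support for these mechanisms comes from models, so rely on step 6 for your preparation. Test inhibition separately.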